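A hasty reader, seeing blood samples fall below their standards in the enzyme assay for oxidised glutathione, would decide that the blood contains little of it. But if only the samples were extracted with chloroform, traces of solvent are probably slowing the enzyme. Octanol, which hardly dissolves in water, largely avoids the shortfall.

Weak peaks in plasma mass spectrometry can mislead in a similar way. Certain polar amino acids give larger signals once most sodium is removed, probably because it had been suppressing their ionisation. Each low reading reflects the company that the target keeps, which brings me to your proposal.

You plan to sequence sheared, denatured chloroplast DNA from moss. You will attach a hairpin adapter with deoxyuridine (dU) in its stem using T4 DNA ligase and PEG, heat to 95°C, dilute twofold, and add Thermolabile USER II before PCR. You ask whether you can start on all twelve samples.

I would pause where one step's whole mixture becomes the next step's medium. Residues can inhibit the incoming enzyme, and good material then looks meagre. Your finished ligation stands where the extracted blood did. If the hairpins stay shut, you will get thin libraries and may blame the moss preparation.

With cDNA, USER II opens only about 10% of ligated product under these conditions, although it cuts about 97% of free adapter in ligation buffer. An unidentified leftover is probably responsible. Purifying first gives about 86% cleavage for about 9% loss. For your material this remains a suspicion, so please test it.

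Keep your stem dU, since loop positions cut less well. Take a defined fragment of your typical length through ligation and heating, then split it. Digest half directly. Purify the other half on a silica column for short single strands, and digest in fresh CutSmart with 2 units for 15 minutes at 37°C. Run each beside its undigested control on a denaturing gel. If much more of the ligated band disappears after cleanup, purify all twelve before cleaving.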